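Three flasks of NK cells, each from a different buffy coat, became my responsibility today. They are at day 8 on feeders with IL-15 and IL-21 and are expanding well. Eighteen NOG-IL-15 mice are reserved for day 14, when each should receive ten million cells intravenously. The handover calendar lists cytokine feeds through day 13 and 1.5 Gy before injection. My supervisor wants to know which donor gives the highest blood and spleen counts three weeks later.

I am crossing out the late feeds. Cytokines right up to harvest keep the cells activated, and an unlucky donor could cost me mice through rapid weight loss. On day 12, all three flasks get washed into medium containing no cytokines at all, which should leave engraftment intact. Since 1.5 Gy is harsh for this strain, I will book 0.9 Gy for day 10. Labs disagree on how well this works, so a few mice per donor go first, weighed daily alongside irradiated, uninjected cagemates and bled to confirm engraftment.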